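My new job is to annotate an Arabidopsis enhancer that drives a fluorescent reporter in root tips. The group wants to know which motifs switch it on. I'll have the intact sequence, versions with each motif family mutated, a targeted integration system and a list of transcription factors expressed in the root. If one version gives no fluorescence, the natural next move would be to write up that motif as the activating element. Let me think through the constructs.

A dark root would tell me that the motif is required. I couldn't tell whether I had taken away activation or let a repressor loose.

The case I know comes from fly embryos. In even-skipped stripe 2+7 reporters, sequences at predicted Caudal sites keep Hunchback from repressing. Mutating them erases stripe 2, mutating Hunchback sites only dims it, and mutating both recovers it. That doesn't establish anything about a plant enhancer, but it shows what single mutants can miss.

So I'll search my list for root-tip factors that repress elsewhere and have sites in this enhancer, keeping those whose single mutants look normal. For each, I'll mutate its sites together with the required motif. The intact version, both singles and the double will all go into the same genomic position.

To infer blocked repression, I need the added mutation to recover fluorescence without brightening the otherwise intact reporter. Recovery alone could reflect an ordinary repressor. No recovery would leave either activation or another repressor. I'll start cloning the doubles before I draft the annotation.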